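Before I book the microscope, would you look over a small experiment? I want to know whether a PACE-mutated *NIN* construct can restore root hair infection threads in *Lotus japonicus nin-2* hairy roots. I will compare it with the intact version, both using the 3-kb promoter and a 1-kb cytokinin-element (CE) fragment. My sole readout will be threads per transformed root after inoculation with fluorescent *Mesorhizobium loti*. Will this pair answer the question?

Your pair is suitable. CE length becomes a concern when the question is whether PACE is needed to form nodules, because a 1-kb fragment can suggest a requirement that is absent with 5 kb. You are measuring only root hair infection threads, and for those the two lengths agree. Mutating PACE eliminates all or nearly all threads with either fragment, so recloning would not change your answer.

Transform the intact and mutated constructs in the same batch, along with an empty vector. Inoculate them together, examine transformed roots at the same time point, and count threads over comparable lengths of root. Check that the intact construct restores threads and that the empty vector does not. Expect few or none with mutated PACE.

Describe the outcome as a property of the complementation construct, since deleting PACE at the native locus only lowers thread numbers. Book the microscope and keep the 1-kb pair. If the controls behave and the mutant lacks threads, conclude that the construct needs PACE to restore root hair infection.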